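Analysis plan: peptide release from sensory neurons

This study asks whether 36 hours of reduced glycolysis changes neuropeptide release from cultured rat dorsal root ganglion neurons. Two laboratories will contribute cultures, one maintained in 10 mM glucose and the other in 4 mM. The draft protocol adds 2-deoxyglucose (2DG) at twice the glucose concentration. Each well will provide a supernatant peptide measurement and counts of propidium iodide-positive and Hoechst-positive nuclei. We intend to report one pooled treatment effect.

Pooling will require both laboratories to use the same absolute concentrations. A shared ratio is insufficient because neuronal death can increase as glucose decreases, even with proportionally less 2DG. Peptide leaking from dying cells could then be mistaken for secretion.

Each laboratory will first test glucose/2DG at 10/20, 4/8 and 2/4 mM for 36 hours. Every level will have a glucose-only arm and an arm with equimolar mannitol instead of 2DG. Survival in glucose alone will not qualify a mixture.

Death will be defined as propidium iodide-positive nuclei over Hoechst-positive nuclei. Differences from the matched mannitol arm will be estimated with independent preparations as replicates.

The common mixture must show no excess death at either site through 60 hours and must reduce NADH/NAD+ after approximately two hours. If none preserves survival, higher glucose will be tested.

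We expect 10/20 mM to be best tolerated, but the evidence is sparse and does not cover sensory neurons. Changes in density, volume, glial content or alternative fuels will trigger a repeat titration.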